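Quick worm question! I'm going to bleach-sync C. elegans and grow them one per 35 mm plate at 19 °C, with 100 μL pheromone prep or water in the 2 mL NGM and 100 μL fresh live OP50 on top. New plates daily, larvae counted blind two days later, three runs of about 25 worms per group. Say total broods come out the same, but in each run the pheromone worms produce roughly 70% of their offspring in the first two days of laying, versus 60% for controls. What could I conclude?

The standard brood assay was built around well-fed, selfing hermaphrodites that mature together, stay on the plate and lay eggs that hatch. Yours should fit that description. Pheromone can promote dauer, but one worm with plenty of food at 19 °C is an unlikely candidate, and equal broods argue against appreciable losses of eggs or mothers.

Maturing together matters more, because daily transfers give you a coarse clock. For a brood of roughly 300, ten percentage points is about 30 eggs, or very roughly five to seven hours of peak laying. Synchronization scatter is unlikely to favor one group that much in three runs. Pheromone could itself move the onset of laying, though, so compare the groups over the same hours since bleaching. Earlier onset would still be a real effect on reproductive timing.

Live OP50 could also metabolize the prep or respond to it. However, both groups get the same fresh food daily, in great excess, so a food difference large enough to explain this is unlikely. Any bacterial processing would be part of how the treatment works, and you would only need killed food to argue that the effect is independent of it.

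You could conclude that, under these conditions, the pheromone prep shifts reproduction earlier, putting about ten percentage points more of the brood into the first two days without detectably changing its total. Whether the worms start sooner or lay faster remains open, and timing the first eggs would help separate those.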